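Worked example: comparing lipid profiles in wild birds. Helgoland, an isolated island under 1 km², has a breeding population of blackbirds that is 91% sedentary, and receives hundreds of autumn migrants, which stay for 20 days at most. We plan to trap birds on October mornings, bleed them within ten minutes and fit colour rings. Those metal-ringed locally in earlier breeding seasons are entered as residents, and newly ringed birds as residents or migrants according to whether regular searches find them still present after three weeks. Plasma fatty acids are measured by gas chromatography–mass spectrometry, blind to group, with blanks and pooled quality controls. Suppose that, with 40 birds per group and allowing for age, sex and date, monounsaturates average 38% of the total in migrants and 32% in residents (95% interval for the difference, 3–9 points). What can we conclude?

The comparison depends first on whether the labels are right. A bird ringed locally in an earlier breeding season could still migrate, but with 91% of the population sedentary, only about four of 40 residents would be expected to do so, and fewer if some have left by October. Even if all four had fully migrant-like profiles, they would shrink a true difference by roughly a tenth, or under one percentage point. That slightly blurs a difference and cannot create one.

The reverse error is a newly ringed resident that dies or escapes notice and is entered as a migrant. Regular searches of such a small island should keep this uncommon, and it too would tend to narrow the gap. Passing migrants should not be entered as residents, because the three-week criterion exceeds their longest stay.

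The result therefore stands: among blackbirds trapped on Helgoland in October, monounsaturates make up about six percentage points more of the plasma fatty acids in migrants than in residents, plausibly three to nine, after allowing for age, sex and date. This is a difference in composition, and it does not establish higher absolute concentrations or whether diet, recent flight or fat mobilisation is responsible.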